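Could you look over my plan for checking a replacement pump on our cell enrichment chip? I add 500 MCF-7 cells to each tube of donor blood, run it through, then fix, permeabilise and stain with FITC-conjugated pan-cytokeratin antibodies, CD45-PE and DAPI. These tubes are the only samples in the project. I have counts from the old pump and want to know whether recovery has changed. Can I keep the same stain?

Your only target is MCF-7, which is rich in cytokeratin. Direct conjugates undercount when that protein is so scarce that cells fall below the detection threshold. Yours should sit well above it, so amplification with a secondary antibody would add little.

Keep your one-step stain. Run replicate tubes with the same exposures and thresholds as before, and include unspiked blood to check background. Count nucleated, cytokeratin-positive, CD45-negative cells, calculate percentage recovery as 100 × detected / 500, and compare the pumps against the variation between replicates.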